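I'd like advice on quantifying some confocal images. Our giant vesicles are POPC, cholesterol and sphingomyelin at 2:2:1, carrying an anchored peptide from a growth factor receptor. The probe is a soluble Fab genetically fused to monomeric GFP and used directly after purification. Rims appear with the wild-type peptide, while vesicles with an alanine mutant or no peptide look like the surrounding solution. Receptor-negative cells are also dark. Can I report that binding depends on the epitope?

Bare cholesterol-rich vesicles can capture proteins carrying membrane-seeking groups, such as aromatic conjugates, even when antigen-negative cells do not. Those probes may need a PEG-lipid coat to replace the missing glycocalyx. Your GFP fusion carries no such group, and your empty vesicles confirm that it leaves the lipids alone. Keep the formulation and analyse the images you have. Divide equatorial rim intensity by nearby background for at least 20 vesicles per condition. If wild-type vesicles exceed 1 and both controls stay near it across independent preparations, report epitope-dependent binding.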